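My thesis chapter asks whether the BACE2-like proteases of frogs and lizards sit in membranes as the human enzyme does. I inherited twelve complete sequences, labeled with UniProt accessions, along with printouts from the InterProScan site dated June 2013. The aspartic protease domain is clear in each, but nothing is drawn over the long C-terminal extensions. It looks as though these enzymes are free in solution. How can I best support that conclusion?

Your printouts cannot settle this. Back then, submitting an unchanged UniProt sequence could yield normal domains with the transmembrane predictions silently missing, an omission blamed on licensing. Changing just one residue brought them back, probably by bypassing stored results.

The simplest remedy is to paste all twelve original sequences into TMHMM itself, and into SignalP to identify signal peptides. Inspect those extensions, since a helix there supports a membrane anchor. Treat each enzyme as unresolved until then, and propose solubility only if the predictor actually runs and detects no anchor.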